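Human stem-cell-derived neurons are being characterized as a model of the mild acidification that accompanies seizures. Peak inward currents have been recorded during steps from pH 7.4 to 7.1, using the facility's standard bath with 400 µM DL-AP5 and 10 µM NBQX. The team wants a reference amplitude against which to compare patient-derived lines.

The right bath follows from how the peak arises. For current carried by acid-sensing ion channel 1a (ASIC1a), the activated fraction is f = 1/[1 + 10^(n(pH − pH50))], where pH50 gives half-activation and n sets the steepness.

Take illustrative values of n = 3 and pH50 = 6.72. At pH 7.1, f is about 0.07. Raising pH50 by 0.1, roughly what 500 µM glutamate does, makes f about 0.13. The same channels now give almost twice the current.

Three consequences follow. First, a reference bath must contain no potentiator. L-AP5, which makes up half of DL-AP5, is one, so record again in 50 µM D-AP5 and keep the NBQX. Second, f depends on the difference between pH and pH50, so a buffer error acts like a drug. Match solutions within 0.02 units after all additions. Third, f approaches one at pH 6.0 either way, so strong acid cannot reveal the interference.

Evidence for the effect is limited, and its size in these neurons is uncertain. Compare both baths within cells at pH 7.1, allowing over a minute between steps, and verify that ASIC blockade removes the current.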